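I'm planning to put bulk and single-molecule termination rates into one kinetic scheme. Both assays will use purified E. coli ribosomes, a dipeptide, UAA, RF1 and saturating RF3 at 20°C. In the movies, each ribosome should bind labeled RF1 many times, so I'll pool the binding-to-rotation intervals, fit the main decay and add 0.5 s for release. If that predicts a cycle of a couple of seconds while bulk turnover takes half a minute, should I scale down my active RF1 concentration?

Sort the events before changing that concentration. Here a ribosome waits roughly 30 s to rotate after its first RF1 binding, despite fast release and saturating RF3. Later bindings lack that delay and dominate your pooled fit, whereas every peptide counted in bulk requires a first termination.

Start recording before delivering RF1 to complexes bearing peptidyl-tRNA, and continue for six minutes. Average the interval from first binding to rotation, keeping rebindings separate. Match the assay temperatures closely, since the delay drops to about a second at 30°C. Use the first-binding mean in your scheme.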